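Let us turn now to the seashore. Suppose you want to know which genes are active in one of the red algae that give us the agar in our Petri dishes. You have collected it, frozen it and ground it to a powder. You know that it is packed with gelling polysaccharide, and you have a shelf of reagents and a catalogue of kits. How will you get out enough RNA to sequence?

Agar-producing reds carry fewer compounds that interfere with extraction than brown seaweeds do. Your main enemies are therefore probably RNases and lengthy handling. So vortex the frozen powder straight into guanidine buffer, spin out the debris, add ethanol, and bind, wash and elute on a silica column. Expect roughly four or more times what CTAB and lithium chloride would give, usually more intact. Polysaccharide tempts people towards CTAB or specialist kits, but CTAB earns its place mainly in phenolic-rich browns. Few species have been checked, so try yours in triplicate first.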